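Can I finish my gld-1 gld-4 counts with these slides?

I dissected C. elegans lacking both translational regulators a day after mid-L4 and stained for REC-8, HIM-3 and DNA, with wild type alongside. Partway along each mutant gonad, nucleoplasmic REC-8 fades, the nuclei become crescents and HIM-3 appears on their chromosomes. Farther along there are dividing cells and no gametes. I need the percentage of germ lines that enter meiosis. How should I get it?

Most people would start by counting the gonads in which HIM-3 comes on as nucleoplasmic REC-8 goes down, and that is the right way to score your slides.

That count becomes misleading when a genotype loses the HIM-3 signal while still entering meiosis. This happens in gld-1 gls-1, where REC-8 falls and crescents form without detectable HIM-3, so entry has to be confirmed with an antibody against phosphorylated SUN-1. Although GLD-4 works with GLS-1, one genotype does not predict staining in the other. You see HIM-3 on the chromosomes of the mutant itself, just where the other two readouts change. Your marker is therefore reporting entry, and you need no additional antibody.

1. Confirm that the wild-type gonads show the normal pattern, with nucleoplasmic REC-8 distally and HIM-3 on meiotic chromosomes.
2. Choose intact, well-stained mutant arms with an identifiable distal tip.
3. Follow each arm from that tip to the point where nucleoplasmic REC-8 drops strongly. Some REC-8 stays on meiotic chromosomes, so do not wait for it to vanish.
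4. Call the arm positive if crescents and chromosomal HIM-3 appear at that boundary.
5. Call an arm negative if nucleoplasmic REC-8 continues throughout with neither crescents nor HIM-3. An arm with no antibody signal at all is unscorable.
6. Calculate 100 × positive arms / scored arms. Give both counts, the age of the animals and the three stains used.

The dividing cells farther along do not cancel a positive call, and neither does the lack of gametes. Germ cells can begin meiosis and later return to mitosis. Describe your percentage as meiotic entry, and record the proximal divisions separately, because this score does not tell you whether the axes are normal or whether any cell finishes meiosis.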